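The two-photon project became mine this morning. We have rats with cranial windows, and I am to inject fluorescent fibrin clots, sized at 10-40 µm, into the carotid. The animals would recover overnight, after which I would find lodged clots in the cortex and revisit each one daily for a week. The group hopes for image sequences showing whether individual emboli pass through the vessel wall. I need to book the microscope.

The overnight wait is what has to change. Daily visits make sense in mice, where some clots last for days, but in rats clots this small can be gone from vessels and tissue within 24 hours. My first session could show nothing at all. I need the microscope on the day of surgery.

I will start with a pilot, imaging immediately after injection and at 1, 3, 6 and 24 hours. That spacing is a sensible guess. The rat evidence is slight, and our preparation could behave differently, particularly if it resists lysis. The first stack will establish that clots arrive and that I can see their label.

Into the same syringe I will put a known number of polystyrene beads of another color, keeping the dose low because they block vessels and cause leaks. If a brain has few or no beads, I will exclude it as a failed delivery.

At each visit I will count both particles in the same volumes. Dividing the current clot-to-bead ratio by the initial ratio estimates the fraction remaining, though a clot that breaks into pieces can inflate it. I will place the main sessions where enough clots survive to follow.

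To confirm positions, I will collect some brains during that period, giving intravenous lectin first and staining sections for laminin. Each particle will be scored as in the lumen, outside it but within laminin, or beyond laminin. If I find none, I will record the volume searched and give no percentages.

Suppose a clot disappears between visits while the beads stay. That supports clearance, but it could have dissolved in place or crossed the wall and then degraded. I would need more closely spaced images, or impaired fibrinolysis, to tell which.

For the week-long sequences, I will use 15-25 µm beads, expecting roughly half to be leaving or outside by the end. I will report that as bead behavior, since it does not tell me what fibrin does.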